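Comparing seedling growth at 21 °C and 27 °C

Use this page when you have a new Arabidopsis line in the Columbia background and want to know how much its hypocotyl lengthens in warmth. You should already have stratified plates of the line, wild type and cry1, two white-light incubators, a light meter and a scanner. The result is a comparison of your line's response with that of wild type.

1. Record day length, intensity and the start of warming as one decision. Without long nights, the convenient choice of 100 μmol m⁻² s⁻¹ with immediate warming lets CRY1 hide most of the response.

2. For long days or constant light, use about 10 for four days at the assigned temperatures, or use 100 with four days at 21 °C before moving half to 27 °C for another four. Both should more than double wild-type length relative to cool controls.

3. For 8-hour days, you can omit pre-growth, because seven days of warmth can give about threefold length even at 150.

4. Try wild type and cry1 at several intensities and both day lengths first. These settings rest on sparse evidence, and lamps differ.

5. Judge cry1 by regime. Its percent response exceeds wild type's in the masked condition but falls below it in both options in step 2, so a low value there is expected.

6. Average at least 30 seedlings per group in three biological replicates, and compute 100 × (L27 − L21)/L21. Include the mean lengths, L, since a tall baseline shrinks the percentage.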